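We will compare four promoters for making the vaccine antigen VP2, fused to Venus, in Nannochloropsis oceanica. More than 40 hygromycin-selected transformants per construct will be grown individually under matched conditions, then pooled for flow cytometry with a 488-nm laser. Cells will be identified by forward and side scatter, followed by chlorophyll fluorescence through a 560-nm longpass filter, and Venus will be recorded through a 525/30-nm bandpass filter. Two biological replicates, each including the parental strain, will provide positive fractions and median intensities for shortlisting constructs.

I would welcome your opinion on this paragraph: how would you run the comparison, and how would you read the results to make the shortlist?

Venus is fused to VP2, so its fluorescence reports how much fusion protein each cell accumulates. Expression in Nannochloropsis varies widely with integration site and copy number, and pooling more than 40 transformants samples that variation, so a promoter is unlikely to win through one lucky clone.

The 488-nm laser also excites chlorophyll strongly, which raises the question of whether pigment could pass for Venus. However, chlorophyll emits at around 680 nm, far from the 510–540 nm that your filter collects. The modest green background from other cell components is measured by the parental strain and should be similar across matched cultures. Chlorophyll will therefore not change the ranking, and I would run the comparison as written.

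Pool equal cell numbers at the same growth phase, keep detector settings fixed, and collect a few tens of thousands of chlorophyll-positive cells per pool. Set the Venus threshold at about the 99.5th percentile of the parental strain in each replicate, then record the positive fraction and the median intensities of both the positive cells and the whole pool.

The positive fraction indicates how often a construct gives detectable expression, while the median of the positives indicates how strong that expression is. Shortlist the one or two promoters that do well on both measures in both replicates, treating differences no larger than the replicate spread as ties. Then return to their individual transformants to choose production lines.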